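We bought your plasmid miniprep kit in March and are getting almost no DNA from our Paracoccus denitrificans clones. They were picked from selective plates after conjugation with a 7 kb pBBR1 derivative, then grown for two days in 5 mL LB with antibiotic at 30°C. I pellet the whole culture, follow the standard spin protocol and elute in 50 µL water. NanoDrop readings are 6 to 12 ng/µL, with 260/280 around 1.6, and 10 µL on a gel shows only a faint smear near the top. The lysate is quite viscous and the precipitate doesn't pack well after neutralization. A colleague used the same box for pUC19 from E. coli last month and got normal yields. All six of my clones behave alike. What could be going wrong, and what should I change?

The most likely problem is too much cell material for the lysis, made worse by a plasmid with far fewer copies than pUC19. A viscous lysate and loose precipitate suggest that chromosomal DNA and polysaccharide from the two-day culture are reaching the column, which fits the high smear and low 260/280. Your colleague's result suggests the kit itself is fine.

Grow a fresh selective culture to an OD600 of about 1 to 1.5, usually overnight, and harvest 2 to 3 mL. Wash the pellet in 1 mL of 0.5 M NaCl to remove surface material, then resuspend it completely. Double the resuspension, lysis and neutralization volumes, mix only by inversion and keep lysis under five minutes. Spin for ten minutes at full speed, repeating in a clean tube if needed, and load only clear supernatant, in portions. Include any optional wash, and elute in 30 µL of elution buffer warmed to 60°C after a two minute wait. Check too that the lysis buffer has no precipitate.

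Even a good prep may be dilute, and NanoDrop readings are unreliable at your current levels, so judge it by a single-cutter digest, looking for a 7 kb band. If the lysate clears but the yield stays low, pool several small lysates on one column.

The other possibility is that the clones lack the plasmid, since spontaneous resistance or weak selection can let recipients through. Run colony PCR on restreaked clones, with the donor and untransformed Paracoccus as controls. A positive result points to extraction. If they are negative, check that your antibiotic stops the parent strain growing before you repeat the mating.

If you only need to verify or recover the construct, transform 2 to 5 µL of your existing eluate into highly competent E. coli and miniprep from there. This often works even when no band is visible, and it is the easiest route to sequencing-quality DNA.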